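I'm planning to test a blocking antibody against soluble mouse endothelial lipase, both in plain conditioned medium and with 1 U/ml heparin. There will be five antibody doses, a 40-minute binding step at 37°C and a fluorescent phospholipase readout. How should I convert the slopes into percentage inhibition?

Your binding step leaves unstabilised material standing in two different mixtures. Reactions carry on during such pauses and get counted in the result. Stored sediment samples, for instance, can keep making carbon dioxide even after poisoning, distorting respiration rates.

Here the continuing process would be enzyme decay. If heparin hastens it, a shared control would flatter your antibody.

Heparin does destabilise soluble human endothelial lipase, even while blocking its inhibitor ANGPTL3. At your dose and temperature, the half-life drops from around 25 minutes to 15, for unknown reasons. For mouse enzyme that is only a suspicion, so compare antibody-free decay with and without heparin at 0, 5, 10, 20 and 40 minutes. Calculate inhibition for each antibody well against an antibody-free well with identical heparin and incubation time.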